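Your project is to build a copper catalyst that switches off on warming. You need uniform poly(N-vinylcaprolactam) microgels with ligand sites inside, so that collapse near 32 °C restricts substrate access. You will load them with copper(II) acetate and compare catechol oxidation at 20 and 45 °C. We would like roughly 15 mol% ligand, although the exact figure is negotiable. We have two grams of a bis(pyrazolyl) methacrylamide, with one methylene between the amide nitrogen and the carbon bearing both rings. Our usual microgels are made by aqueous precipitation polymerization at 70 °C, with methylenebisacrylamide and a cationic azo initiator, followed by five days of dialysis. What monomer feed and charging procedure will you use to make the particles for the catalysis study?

Let us count material first. With unsubstituted pyrazoles, the ligand weighs about 245 grams per mole, so we have roughly eight millimoles, enough for several small batches.

Hydrolysis is a minor worry, because the amide is robust and the methylene separates its nitrogen from the carbon bearing both rings. Copper cannot disturb polymerization, since it arrives afterward. The cationic initiator also avoids the acidification that persulfate can cause.

Now consider how the monomers compete. A methacrylamide forms a stabilized radical and is incorporated preferentially, while vinylcaprolactam adds to that radical reluctantly. Charging everything together therefore risks slow initial growth and ligand-rich chains, followed by nearly pure poly(vinylcaprolactam). An interior rich in ligand sounds attractive, but those early chains could precipitate separately or disturb nucleation, and dialysis would not remove such particles. We want ligand surrounded by network that actually collapses.

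Gradual feeding addresses this by keeping free ligand scarce. Lowering its share helps too, since 15 mol% of a bulky comonomer, charged once copper binds, could shift and flatten the transition. That figure is negotiable, whereas switching is essential.

I would use 5 mol% ligand in a semibatch reaction. Dissolve 9.5 millimoles of vinylcaprolactam and 0.1 of methylenebisacrylamide in 90 milliliters of degassed water at 70 °C, then add 0.1 millimole of your initiator. At first turbidity, begin feeding 0.5 millimole of ligand and another 0.2 of crosslinker in ten milliliters of water, with just enough ethanol to dissolve them. Finish over about twenty minutes, so that remaining vinylcaprolactam can form the outer layer, then heat for two more hours and dialyze. Before catalysis, measure ligand incorporation by NMR, and use light scattering on the copper-loaded particles at 20 and 45 °C to confirm uniformity and collapse. I am moderately confident of obtaining responsive particles, but less sure that collapse will outweigh the faster chemistry on warming.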